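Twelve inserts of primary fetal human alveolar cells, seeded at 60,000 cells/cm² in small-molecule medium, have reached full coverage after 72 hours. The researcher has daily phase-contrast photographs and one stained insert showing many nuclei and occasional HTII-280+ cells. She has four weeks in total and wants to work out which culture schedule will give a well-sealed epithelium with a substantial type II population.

Coverage reflects the type I-like sheet, which forms first. Type II cells accumulate later, so their final number equals the number at confluence plus the subsequent net gain. That gain is larger under submersion, while air mainly maintains and matures the population. Lifting at full coverage therefore sacrifices cells.

It follows that she should stay submerged until day 7–14, then give 7–14 days of air to develop junctions and surfactant production. Because the timing is only thinly established, she should lift when 100 × HTII-280+ cells / total nuclei levels off in sister inserts.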